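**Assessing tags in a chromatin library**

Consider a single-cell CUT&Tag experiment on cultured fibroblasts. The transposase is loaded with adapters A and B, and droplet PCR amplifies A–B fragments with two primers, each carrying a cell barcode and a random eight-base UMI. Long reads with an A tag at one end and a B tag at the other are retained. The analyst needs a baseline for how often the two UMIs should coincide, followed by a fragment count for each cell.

The baseline depends on whether one end can serve as the template for the other. In single-adapter libraries barcoded by droplet PCR, the ends of a strand are complementary. They are thought to form a hairpin that copies the tag, making identical UMIs the usual outcome. These fragments, however, end in two different adapters. The 3′ terminus has no complementary partner beside the opposite tag, and each UMI comes from its own primer.

The ordinary independence calculation therefore applies. Two uniformly random UMIs of length L coincide with probability 4^(−L), which is 1 in 65,536 for eight bases. Uneven base composition or tolerance of mismatches raises this value, so obtain a practical baseline by shuffling B-end UMIs among reads from the same cell.

Orient the tags alike, check that the cell barcodes agree, and compare observed UMI edit distances with the shuffled distribution. The two should look similar, and a spike at zero warrants investigation. Leave each read's UMIs separate. Finally, collapse reads sharing a cell barcode and insertion coordinates to count fragments.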